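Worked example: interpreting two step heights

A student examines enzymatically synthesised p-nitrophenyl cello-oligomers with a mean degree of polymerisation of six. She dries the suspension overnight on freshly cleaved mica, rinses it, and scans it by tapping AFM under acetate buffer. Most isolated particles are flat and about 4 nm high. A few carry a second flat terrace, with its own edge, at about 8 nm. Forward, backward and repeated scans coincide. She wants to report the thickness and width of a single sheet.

Stepped profiles arise when one sheet lies on another. The chains stand roughly upright, so each layer contributes about 0.5 nm per glucose unit, plus a little for the label. The student can read the 4 nm particles as single sheets and the upper terraces as probable double layers.

A believable height can mislead when this material is deposited on graphite. There it tends to appear as soft, circular, poorly tracked features that are nearly as tall as sheets, and their outlines cannot be trusted. This sample is on mica, so that problem does not apply, and the coinciding scans show that the tip is following stable edges. She can proceed with ordinary profile analysis.

She should level each image against the bare support and draw several profiles across every isolated single sheet. Thickness is the difference between plateau and background, and width is the distance between edges, measured by one consistent rule. Overlapping particles are excluded. She then reports the mean and spread across sheets, describing them as mica-bound, dried and rehydrated.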